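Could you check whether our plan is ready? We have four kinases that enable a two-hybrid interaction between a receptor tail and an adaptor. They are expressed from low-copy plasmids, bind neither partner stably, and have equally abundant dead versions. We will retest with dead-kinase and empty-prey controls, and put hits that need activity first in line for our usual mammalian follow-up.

Whenever a plan knocks out one function and reads a distant output, I ask whether anything else could keep that output going. A fungus missing its fludioxonil sensor, for example, can still respond to a large excess of that fungicide through an unidentified bypass.

In kinase two-hybrid work, the probable alternative is a bridge. A dead kinase holds both partners and keeps the yeast growing, so that any contribution from phosphorylation goes unseen. That requires it to stay attached to them, however, and yours hold on to neither. There is no reason here to expect bridging to distort the ranking.

Go ahead as planned. Drop hits that don't repeat or that grow with empty prey, and start your mammalian comparison of active and dead kinase with those whose dead versions fail to support growth.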